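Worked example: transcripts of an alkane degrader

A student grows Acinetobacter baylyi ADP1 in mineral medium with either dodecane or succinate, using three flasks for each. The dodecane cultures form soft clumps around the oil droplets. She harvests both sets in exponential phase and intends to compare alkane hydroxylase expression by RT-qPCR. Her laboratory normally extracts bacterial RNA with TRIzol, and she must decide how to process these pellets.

Some alkane degraders do need special handling. Rhodococcus and Gordonia have a tough envelope rich in mycolic acids, and are best treated with 40 mg/mL lysozyme for an hour at 37 °C before silica column purification. That need arises from the organism's wall. Acinetobacter is Gram-negative, with thin peptidoglycan and no mycolic acids, and growth on dodecane does not change this. The laboratory's normal extraction is appropriate.

The student removes the medium and residual oil, promptly suspends each small pellet in 1 mL of TRIzol, and leaves it for five minutes. Working in a fume hood, she adds 0.2 mL of chloroform, shakes, and centrifuges at 12,000 × g for 15 minutes at 4 °C. She precipitates the aqueous phase with 0.5 mL of isopropanol, washes with 75% ethanol, and dissolves the RNA in RNase-free water.

After DNase treatment, she checks purity and ribosomal bands, then runs the assay with the customary controls lacking reverse transcriptase. A long, warm digestion would only give the transcripts time to change.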